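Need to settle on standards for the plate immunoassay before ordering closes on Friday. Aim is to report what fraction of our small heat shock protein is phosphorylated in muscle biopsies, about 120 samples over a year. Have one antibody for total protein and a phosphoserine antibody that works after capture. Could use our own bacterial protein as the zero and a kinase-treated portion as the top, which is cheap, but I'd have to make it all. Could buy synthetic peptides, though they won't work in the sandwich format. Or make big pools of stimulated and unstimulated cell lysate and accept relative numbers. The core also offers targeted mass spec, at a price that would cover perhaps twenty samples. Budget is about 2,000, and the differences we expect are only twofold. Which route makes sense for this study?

Use your bacterial protein and a kinase-treated portion, calibrated by mass spec. Reporting a fraction requires knowing how phosphorylated both standards are, and lysate pools alone only give relative numbers.

- Make one batch for the year, have the core measure occupancy at your antibody's site in both portions, and freeze single-use aliquots at minus 80.
- Test the untreated portion with your phosphoserine antibody too. It may well be blank, but E. coli can phosphorylate recombinant proteins and phosphatase may not fully clear this, so use the measured baseline.
- Mix the two forms to give six or so known fractions at constant total protein.
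- Run high and low lysate pools on every plate, since drift could obscure twofold differences.
- Spend the remaining mass spec money cross-checking six to eight biopsies.

Small heat shock proteins form oligomers that can distort sandwich signals, so check early that muscle extracts dilute in parallel with your standards. If they don't, report values relative to the pools. By Friday, order the kinase and enough of each antibody from single lots.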